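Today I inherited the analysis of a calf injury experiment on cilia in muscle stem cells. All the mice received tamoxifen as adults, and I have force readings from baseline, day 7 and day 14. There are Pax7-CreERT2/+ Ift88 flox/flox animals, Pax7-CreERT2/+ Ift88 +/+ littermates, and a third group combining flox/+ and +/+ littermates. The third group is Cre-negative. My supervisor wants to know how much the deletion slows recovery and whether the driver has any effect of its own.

Before averaging that third group, I should work out how many functioning Ift88 copies its members have. Mixing flox/+ with +/+ causes trouble when Cre has removed the floxed allele from the stem cells. Cells left with one copy can carry cilia less often and repair muscle less well, which lowers the reference value and makes the knockout look milder.

These flox/+ animals have no Cre, however. Tamoxifen cannot excise anything by itself, so they retain two working copies, just like their +/+ siblings. I can keep the group as it was given to me.

I will express each mouse's force on days 7 and 14 as a percentage of its own baseline. For the effect of deletion, I will compare the Cre-positive flox/flox mice with the Cre-positive +/+ mice, since these share both the driver and the treatment. For the effect of the driver, I will compare the Cre-positive +/+ mice with the combined Cre-negative group. I will report both differences with confidence intervals at each time point.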